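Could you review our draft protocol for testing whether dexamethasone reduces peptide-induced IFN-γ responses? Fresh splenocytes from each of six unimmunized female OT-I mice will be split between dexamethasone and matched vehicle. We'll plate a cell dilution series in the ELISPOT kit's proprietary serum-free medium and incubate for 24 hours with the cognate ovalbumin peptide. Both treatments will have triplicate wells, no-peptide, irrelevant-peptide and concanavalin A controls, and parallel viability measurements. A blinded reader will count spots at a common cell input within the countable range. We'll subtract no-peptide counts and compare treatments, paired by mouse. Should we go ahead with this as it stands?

The first thing I need is enough signal to suppress. Unimmunized OT-I cells are mostly naive and make little IFN-γ in their first day. However, 100,000 splenocytes should contain roughly 10,000 to 20,000 peptide-specific T cells, including a minority with a memory phenotype. Even 1% responding would give 100 to 200 spots, and the dilution series covers a much stronger response. The splenocytes also supply ample presenting cells.

Timing seems adequate, because dexamethasone alters transcription within a few hours and the spots accumulate over 24. Some early secretion may escape, and a cell making less cytokine can still register as a spot, so counts may understate the fall in total secretion. They remain a fair measure of how many cells respond detectably. Glucocorticoids can also kill an appreciable fraction of lymphocytes within a day. The parallel viability measurements will reveal substantial loss, and although they cannot exclude selective death of responders, that would still be a reduction in the response being tested.

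The proprietary medium gives me brief pause, since hydrocortisone at a few hundred nanomolar would occupy many receptors in the vehicle wells and shrink the contrast. But such supplementation is typical of epithelial and hepatocyte media, and would defeat the purpose of a medium sold to support cytokine responses. I am inferring this without knowing the formulation, but have no reason to suspect a suppressive dose. Corticosterone from the mice is diluted by orders of magnitude during washing, and any earlier exposure is shared by both halves of each spleen. Solvent effects are covered by the matched vehicle.

Six pairs give about 80% power for a mean difference of 1.4 standard deviations of the paired differences. That is reasonable for a potent glucocorticoid, with triplicates limiting well noise and pairing removing much of the variation between mice.

I see little risk of a misleading answer from this protocol, and would go ahead as it stands.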